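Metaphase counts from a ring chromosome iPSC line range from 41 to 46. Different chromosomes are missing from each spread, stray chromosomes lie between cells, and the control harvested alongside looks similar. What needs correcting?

Correct the harvest and slide making. Random losses, stray chromosomes and a similarly affected control point to cells bursting and overspreading.

- Excess hypotonic treatment is likeliest. Shorten it by about five minutes, aiming for 10 to 15 minutes in fresh 0.075 M KCl at 37°C.
- Slow drying or forceful dropping scatters chromosomes. Drop from 1 to 2 cm at roughly 45 to 50% humidity.
- Rough handling ruptures swollen cells. Resuspend by flicking, spin at 200 g, and add fresh 3:1 methanol:acetic acid dropwise.

First re-drop the existing control pellet gently, with faster drying. If scatter persists, reharvest with the shorter hypotonic step. Once the control reliably counts 46, score at least 30 intact patient metaphases, recording ring status separately, since these slides cannot measure true ring loss.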